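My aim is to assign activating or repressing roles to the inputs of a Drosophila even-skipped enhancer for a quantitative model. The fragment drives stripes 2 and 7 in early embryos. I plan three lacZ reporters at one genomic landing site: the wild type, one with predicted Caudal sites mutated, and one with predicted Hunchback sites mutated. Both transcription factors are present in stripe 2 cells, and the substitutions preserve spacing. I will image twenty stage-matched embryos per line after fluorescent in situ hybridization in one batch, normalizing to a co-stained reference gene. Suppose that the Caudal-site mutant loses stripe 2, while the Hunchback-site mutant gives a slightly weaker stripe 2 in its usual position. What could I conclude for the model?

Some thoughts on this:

The lacZ signal tells you how much transcript each altered enhancer produces. Getting from there to a factor's role requires that the difference is real, that the substitutions removed the intended binding, and that the effect of losing those sites reveals what the factor does by itself.

The measurement looks sound. A shared landing site, matched stages, one staining batch and a reference gene remove most technical differences. With 20 percent variation between embryos, twenty per line gives a standard error near 6 percent on a difference, so complete loss is unmistakable, although slight weakening may be marginal. Preserved spacing also removes the worry that you have shifted neighboring sites.

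Specificity is less secure, since Caudal and Hunchback both recognize AT-rich motifs and substitutions can affect overlapping sites. You can largely check that from the sequences, but even perfectly clean mutations would leave a deeper ambiguity.

Each mutant tests one factor while the other can still bind. If both are activators, removing Caudal sites could abolish the stripe and removing Hunchback sites could weaken it, just as you describe. But Hunchback can also repress, as it does at the stripe 3 and 7 enhancer. Suppose it represses here, and Caudal blocks that repression while Bicoid and other inputs supply activation. Removing Caudal sites would release Hunchback and abolish stripe 2. Removing Hunchback sites would change little, because that repression was already neutralized, and a small drop could come from disturbing nearby activator sites. These models give Hunchback opposite signs yet fit the same images. They diverge when both sets of sites are gone, since two activators predict no stripe, whereas blocked repression predicts its return.

You could conclude that the Caudal sites are needed for stripe 2 and the Hunchback sites are largely dispensable while those remain. Coding both as activators carries a substantial risk of being wrong. I would add the double mutant as a fourth reporter and leave both roles unassigned until you see it.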